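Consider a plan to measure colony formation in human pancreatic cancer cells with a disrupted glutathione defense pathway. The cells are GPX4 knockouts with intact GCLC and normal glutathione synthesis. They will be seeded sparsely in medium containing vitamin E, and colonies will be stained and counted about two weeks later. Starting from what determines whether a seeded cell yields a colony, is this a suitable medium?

The usual approach is to protect any glutathione pathway mutant with vitamin E, and its flaw is that it works only against death driven by lipid peroxidation.

Colony number equals cells seeded multiplied by the fraction that survive and divide enough to be seen. A protective additive therefore has to block whatever would kill the founders and their descendants.

GCLC sits upstream, making glutathione synthesis possible. Cultured pancreatic cancer cells lacking it die by a partly caspase-dependent route that vitamin E leaves unchecked. Their default medium contains fresh 3 mM reduced glutathione and 100 µM β-mercaptoethanol, and because laboratories differ in their results, those knockouts call for a vitamin E rescue test with both supplements withdrawn.

GPX4 sits downstream, using glutathione to remove lipid hydroperoxides. Here only GPX4 is missing, so nothing that follows from failed glutathione synthesis applies. These cells die by ferroptosis, and vitamin E protects them. The additive thus matches the cause of death. Seed the cells in the vitamin E medium and count colonies as planned.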